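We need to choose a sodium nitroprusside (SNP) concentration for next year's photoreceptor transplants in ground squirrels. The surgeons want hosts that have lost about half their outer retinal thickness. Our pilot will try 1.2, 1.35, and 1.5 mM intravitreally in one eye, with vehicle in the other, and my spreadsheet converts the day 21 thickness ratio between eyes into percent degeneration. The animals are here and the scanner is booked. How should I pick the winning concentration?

Your choice depends on measuring loss correctly, and that ratio could steer you to the wrong dose. At these concentrations, SNP can damage the opposite retina too. If the treated eye loses a fraction t and its partner loses c, your spreadsheet returns 1 − (1 − t)/(1 − c), assuming equal baselines. A hypothetical host with the desired 50% loss would score only about 29% if its other eye lost 30%. You might then raise a dose that was already right.

Run the pilot this way.

1. Add a group that receives matched vehicle injections in both eyes and no SNP. Randomize animals across groups, balance age and season, and allow for nonresponders.
2. Collect optical coherence tomography volumes from both eyes before dosing, then on days 1, 3, 7, 14, and 21. Use only the last two visits to assess thinning, since the retina is distorted earlier.
3. Measure several registered sites with treatment labels hidden. Record outer band integrity and lesion extent too, because the surgeons will face patchy damage.
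4. Replace the spreadsheet formula with loss = 1 − follow-up thickness/baseline thickness, applied to each eye separately.
5. Average the two eyes of each control animal. At each concentration, subtract the mean control loss from the mean loss in SNP eyes. Do not subtract the partner eye's change, which may itself be drug damage.
6. Repeat that calculation for the partner eyes, and count the eyes with lesions on each side.
7. Choose the concentration that most consistently brings treated eyes near your target, if any does.

Evidence for injury to the opposite eye is sparse, and its mechanism and average size are unknown, so no fixed correction will rescue the ratio. Step 6 will show whether it occurs in your animals. Leaving that eye uninjected is not known to protect it.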